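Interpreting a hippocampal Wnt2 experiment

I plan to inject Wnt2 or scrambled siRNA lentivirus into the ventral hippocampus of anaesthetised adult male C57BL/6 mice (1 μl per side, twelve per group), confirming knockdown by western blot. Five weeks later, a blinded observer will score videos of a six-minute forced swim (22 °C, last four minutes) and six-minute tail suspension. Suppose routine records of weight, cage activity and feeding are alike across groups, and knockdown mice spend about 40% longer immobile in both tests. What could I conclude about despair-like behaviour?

Both tests measure movement, so a sluggish mouse could appear despairing. However, a motor deficit or illness sufficient to add 40% to immobility in both would probably show in cage activity, feeding or weight. These are unchanged, making a general locomotor explanation unlikely.

The materials also have side effects. Anaesthetic can alter mood-related behaviour, the needle and injected fluid injure tissue, lentivirus provokes inflammation, and hairpins and any reporter burden cells. Scrambled controls share all of these, and acute effects should have faded by five weeks. Likewise, 22 °C water chills mice, handling and tail tape stress them, and suspension lets some C57BL/6 mice climb their tails. These are also shared, climbing is visible on video, and neither cooling nor climbing explains agreement between a wet and a dry test.

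The scrambled vector cannot control for sequence-specific off-target silencing. Nothing here points to that, although a second sequence or rescue would secure the attribution.

With knockdown confirmed, the result supports the conclusion that reducing ventral hippocampal Wnt2 increases despair-like behaviour in male mice, meaning more passive coping under inescapable stress, without evidence of general hypoactivity.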